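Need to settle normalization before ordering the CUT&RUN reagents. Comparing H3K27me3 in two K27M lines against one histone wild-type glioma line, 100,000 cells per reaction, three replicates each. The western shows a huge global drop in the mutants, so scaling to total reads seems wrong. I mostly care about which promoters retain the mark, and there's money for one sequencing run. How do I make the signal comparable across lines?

Use a spike-in, ideally foreign cells added before any processing. You're right that scaling to total reads would hide the global loss and inflate the surviving mutant peaks.

I'd add about 5,000 to 10,000 Drosophila S2 cells per 100,000 glioma cells, from one frozen batch, before binding to ConA beads. Use an antibody that recognizes both species, such as Cell Signaling's C36B11 at 1:50, so the spike-in tracks binding, digestion and recovery. Align to a combined genome and scale each sample by a constant divided by its uniquely mapped fly fragments. Expect a higher fly fraction in the mutants. Count cells carefully, because any error in that ratio becomes apparent biology.

If you can't get S2 cells, E. coli DNA in the stop buffer is the simpler alternative, aiming for about 1% of reads, but it only corrects for steps after digestion. Barcoded nucleosome panels are most useful for checking antibody specificity.

Include an IgG for each line and one H3K4me3 positive control, and process one replicate of every line in each batch. With only one run, pilot the antibody and spike-in first, checking library traces and using qPCR for a Polycomb target, an active promoter and a fly Polycomb target. Low mutant yields are expected. Aim for about 10 million paired-end reads per sample, and keep leftover library.

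For retention, count fragments within 2 kb of each transcription start site and require enrichment over that line's IgG in at least two replicates. Then compare levels in DESeq2 using spike-in size factors instead of the defaults. Report both, since a promoter can remain clearly marked while losing much of its signal. The within-line calls also remain usable if the spike-in proves noisy.

Check copy number before calling a loss, especially at CDKN2A, and remember that ploidy affects signal per cell. With one wild-type line, some differences will reflect background, so prioritize promoters shared by both mutants.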